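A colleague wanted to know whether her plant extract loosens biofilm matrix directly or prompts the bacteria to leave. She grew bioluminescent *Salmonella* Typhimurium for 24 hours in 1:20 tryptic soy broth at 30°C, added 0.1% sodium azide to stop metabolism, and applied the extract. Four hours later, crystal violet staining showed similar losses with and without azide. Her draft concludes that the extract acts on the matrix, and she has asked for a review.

The azide concentration, 0.1%, is a preservative dose. Silencing an established *Salmonella* biofilm in this broth can take about 6% (w/v) for 2 hours, so her cells may have remained responsive throughout.

That figure rests on limited evidence, and she should check it. She can expose established biofilms to 0.5–10% azide beside untreated wells and read luminescence every 15 minutes overnight. The lowest dose and shortest exposure that hold the signal at background become her pretreatment.

She should then compare extract with vehicle, with and without azide, at 2 and 4 hours. Inhibition is reversible, so the azide must stay at full strength, with a parallel plate confirming suppression. These amounts can kill, so she must weigh it in a fume hood and rinse it away before acidic staining steps.

Azide alone should preserve biomass. If dispersal stops under azide and returns after washout, the extract probably needs active cells. Her matrix explanation gains support only if dispersal continues while the signal stays at background.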